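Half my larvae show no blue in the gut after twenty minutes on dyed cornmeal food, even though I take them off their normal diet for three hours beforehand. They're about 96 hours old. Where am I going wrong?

The likeliest problem is age. At 96 hours and 25°C, larvae are approaching the wandering stage, when they stop feeding, and a broad egg collection could easily put half of them past that point. That is even more likely if you count from hatching, and fasting won't make wanderers eat.

I'd change these things:

- Use larvae at 72 to 80 hours after egg laying, from a two to four hour collection. Pick them from within the food and leave any on the walls.
- Make the dyed food soft, moist and room temperature, and put the larvae directly on it, since a dry skin discourages feeding.
- Check that the dye is strong enough to reveal a small meal. About 0.5 to 1% Brilliant Blue FCF is plenty. Rinse the larvae and score them against white.

For a quick check, run younger larvae beside your usual ones on the same food. If only the younger group turns uniformly blue, it's age. You can also keep the unstained animals and see whether they pupariate ahead of the blue ones.

If both ages stain poorly, switch to dyed yeast paste and allow 30 to 60 minutes. With younger larvae, an hour's fast on wet paper should be enough, and a few blanks are normal because they pause feeding around the molt near 72 hours.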